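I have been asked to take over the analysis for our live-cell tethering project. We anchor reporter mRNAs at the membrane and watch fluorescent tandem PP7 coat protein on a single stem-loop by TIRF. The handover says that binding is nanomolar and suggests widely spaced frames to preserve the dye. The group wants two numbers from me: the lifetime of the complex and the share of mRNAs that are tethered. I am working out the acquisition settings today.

I cannot set the frame rate from the Kd. In cells, expect this protein to leave within seconds, about 3.6 s on average in U2OS, with newcomers repeatedly taking its place. Slow frames would disguise that succession as one lasting complex. For lifetime, I will label sparsely, image about every 0.3 s and leave gaps essentially unbridged. A vanishing spot has usually dissociated, which I will check by changing laser power and weakening the loop. For tethering, I will label heavily in separate dishes and count mRNAs showing any visit of at least 8 s within 5 min.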